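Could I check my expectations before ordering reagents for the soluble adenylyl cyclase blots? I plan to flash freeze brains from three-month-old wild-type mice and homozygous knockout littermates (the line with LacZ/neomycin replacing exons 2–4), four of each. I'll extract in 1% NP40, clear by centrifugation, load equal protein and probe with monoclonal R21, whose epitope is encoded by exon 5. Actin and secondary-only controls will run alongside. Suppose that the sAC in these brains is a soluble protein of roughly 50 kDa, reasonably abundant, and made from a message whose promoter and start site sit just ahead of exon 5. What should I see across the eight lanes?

My first question is whether this deletion removes anything needed to make the protein being blotted. The allele lacks exons 2–4, but the proposed brain message has its own promoter and start site just ahead of exon 5. Taking that promoter to lie downstream of the deleted segment, the message never uses the missing exons, and a stop or polyadenylation signal in the upstream cassette would not terminate it. It still encodes the R21 epitope, and its soluble product should stay in the cleared NP40 extract in both genotypes.

Could the cassette silence that promoter anyway? A neomycin cassette can disturb nearby transcription, and a deletion can remove regulatory sequence, so some change in intensity is possible. But blank knockout lanes would require almost complete shutdown of a separate, reasonably abundant transcript, and nothing given suggests that.

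I also wonder about endogenous IgG. R21 is a mouse monoclonal, and unperfused brain contains blood, so an anti-mouse secondary could detect heavy chain at about 50 kDa in every lane. That could be strong enough to confuse the reading, but your secondary-only control will reveal it, and a light-chain-specific secondary would avoid it.

I therefore expect a band of roughly 50 kDa in all eight lanes, at similar intensity in wild types and knockouts, with even actin and no equivalent secondary-only band unless IgG contributes. That pattern would not show that R21 is nonspecific or that the genotyping failed, because these mice are not null for this isoform. Nor would it establish enzyme activity, since the protein would lack part of the first catalytic domain. Before ordering, I'd add wild-type and knockout testis, where the forms using exons 2–4 should disappear, and plan 5′ RACE on brain RNA. A true negative control for the brain band needs a deletion or knockdown targeting shared downstream exons.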